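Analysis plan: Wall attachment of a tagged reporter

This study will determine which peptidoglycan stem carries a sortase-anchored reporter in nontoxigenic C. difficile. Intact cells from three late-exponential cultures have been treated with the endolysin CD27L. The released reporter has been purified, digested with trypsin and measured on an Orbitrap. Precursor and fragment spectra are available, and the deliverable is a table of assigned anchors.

We will assign the cleavage position from fragments. CD27L's amidase annotation predicts an initial L-Ala, but intact-cell digests can yield stems beginning at D-Glu.

Candidates will therefore include stems with and without L-Ala, and dimers trimmed on either or both stems. Priority additions to the peptide ending at the sorting-motif threonine will be 372.164, 301.127, 358.149 and 673.292 Da.

The 372.164 Da addition fits both a trimmed tetrapeptide and an untrimmed tripeptide. We will call it trimmed when Glu loss (129.043 Da), y ions shifted by 243.122 Da and C-terminal Ala loss (89.048 Da) agree. Losses of 71.037 and 200.080 Da will favor the untrimmed form. Ions explainable by reporter residues will not count.

Threonine-containing y ions at +172.085 Da will identify attachment through meso-diaminopimelate. Alanine-free stems will corroborate trimming.

Without informative fragments, we will provisionally place D-Glu first and D-Ala last. All stereochemistry will be inferred. Because precedent is limited to one protein and strain, untrimmed candidates will remain throughout. Attributing the cut to CD27L will require digesting purified, enzyme-free walls.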